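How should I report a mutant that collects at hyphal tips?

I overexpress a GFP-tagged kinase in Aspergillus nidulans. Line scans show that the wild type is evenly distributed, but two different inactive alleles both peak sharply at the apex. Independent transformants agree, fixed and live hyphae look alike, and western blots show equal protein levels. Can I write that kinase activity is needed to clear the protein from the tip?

First repeat the comparison with an unrelated monomeric tag, because every check you list shares GFP. Many GFP variants stick weakly to themselves and might retain a fusion where it gets crowded. An active kinase may never get that crowded at the apex, so the artifact can be specific to mutants. Your blots cannot reveal local concentration.

Look up your variant, then make wild-type and mutant mCherry fusions with the same promoter, linker and tagged end. Confirm that the new wild type functions, and image all four at similar expression. From mean intensities, calculate (apex − background)/(shaft − background), where one means no enrichment.

If the mutant's excess is larger than the scatter between transformants with both tags, pursue clearance, using a transport marker in another color. If it disappears, report a likely tag artifact. Since mCherry can also mislead, settle any conflict by staining the untagged mutant, preferably at native levels.

Evidence on how often this happens, and why, is limited. For now, write only that the mutant GFP fusions accumulate apically.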